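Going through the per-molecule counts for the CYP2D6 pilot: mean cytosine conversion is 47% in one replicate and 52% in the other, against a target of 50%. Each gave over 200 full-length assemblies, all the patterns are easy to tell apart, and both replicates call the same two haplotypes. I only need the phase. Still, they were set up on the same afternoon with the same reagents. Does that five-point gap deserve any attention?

No, that gap needs no attention. Partial conversion is sensitive to small differences in enzyme volume, timing and temperature, so 47% and 52% are ordinary results for reactions set up side by side.

The 50% target is there to give each molecule a distinctive pattern for assembly, and a few points either way makes almost no difference to that. Your patterns are easy to distinguish, and two replicates with over 200 full-length assemblies each agree on the haplotypes, so you can take the phase and carry on with the same protocol.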